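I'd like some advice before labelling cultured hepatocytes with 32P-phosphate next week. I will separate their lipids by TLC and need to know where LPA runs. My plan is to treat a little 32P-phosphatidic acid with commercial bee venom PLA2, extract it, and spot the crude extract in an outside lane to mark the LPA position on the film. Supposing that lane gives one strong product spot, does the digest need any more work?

No, the crude extract will do this job. The concern with these digests arises when someone uses one as a supply of LPA and assumes that its composition or yield is known. With a fluorescent, ether-linked substrate, a product running as monoglyceride can be present, and a phosphate label cannot reveal such a lipid. It could then pass unnoticed into an assay and make a yield based on substrate loss too high.

Your digest only has to mark a position on film. Any monoglyceride would leave no image, and the radioactive LPA would still show where LPA runs. You are taking no concentration from that lane and adding none of it to the hepatocytes, so neither a stained pilot plate nor purification would change your answer.

Spot enough counts to show up in the exposure you plan for the cell lipids, and put a little undigested phosphatidic acid alongside to distinguish substrate from product. Develop all lanes on one plate in your usual phospholipid solvent, align the film, and use the digest as your marker.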